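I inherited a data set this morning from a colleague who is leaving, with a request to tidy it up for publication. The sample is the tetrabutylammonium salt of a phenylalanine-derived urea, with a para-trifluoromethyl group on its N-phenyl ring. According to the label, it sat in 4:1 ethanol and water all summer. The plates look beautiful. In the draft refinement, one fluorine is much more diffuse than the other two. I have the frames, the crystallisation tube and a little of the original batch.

My reflex is to split the fluorines, but that label bothers me. I have a basic carboxylate, an NH para to CF₃ and months of contact with water. The group could be COOH by now. With enough restraints I could bury ten nonexistent electrons and publish the wrong molecule. There is little precedent, and the carboxylate's role is unproven, but checking is cheap.

First, nobody washes that tube. I will submit liquor, rinsed plates and original batch as three samples for accurate-mass negative electrospray, since the plates need not match the liquid around them. A drop of 23.998 Da is what I am watching for. If there is enough material, I will also check whether the fluorine NMR peak around −60 ppm survives.

Meanwhile, I will take all three fluorines out and refine the remainder. Does the difference map give back a flat fork or a tripod? Two peaks about 123° apart on a planar carbon, probably lying near the ring plane, mean carboxyl. Three at around 1.33 Å and 106°, or a continuous ring, point to CF₃. The 1.49 Å bond from the ring suits both, so I cannot lean on it.

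If fluorine holds up, I can go ahead with two restrained orientations. I will entertain a mixed site only if the rinsed plates show both compounds.

Otherwise, two oxygens go in with no restraints. I expect roughly 1.21 and 1.31 Å for the acid, or 1.25 Å twice for its anion. The map and any O···O neighbours at 2.5–2.7 Å should help settle the proton. I must also count tetrabutylammonium ions again and correct the formula, because the acid released could have changed the salt.

I am finished when the residual map is clean and the ellipsoids, charges and mass all make sense. Conversion would mean renaming the compound in the manuscript, trying a quick, dry recrystallisation of fresh parent, and testing my colleague's old analogue solutions before anyone uses them.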